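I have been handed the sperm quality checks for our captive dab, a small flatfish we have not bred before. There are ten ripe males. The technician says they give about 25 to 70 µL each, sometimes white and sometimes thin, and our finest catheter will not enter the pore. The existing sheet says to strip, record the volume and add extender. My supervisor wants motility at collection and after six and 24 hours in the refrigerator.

Without a catheter I will probably press urine out with the milt, which could explain the thin samples. In Senegalese sole, urine seems to activate sperm early through osmolality and pH, and a few undiluted minutes cost motility and keeping time. If dab are similar, following the sheet would damage the sperm while I measured it, and keeping only white drops would waste much of it. I want the extender waiting inside the syringe.

1. I will preload a 1 mL syringe with 100 µL of modified Leibovitz, four times the low yield, push it to the tip and note the mark. I must first confirm that it leaves dab sperm inactive.
2. I will gently massage the testes several times and stroke along the ducts to the pore.
3. Every drop, from the first onwards, will go directly into the extender, urine and all, with gentle mixing.
4. Only then will I subtract the preload from the total to get milt volume, using a pipette for the smallest samples.
5. I will top up to four volumes of extender. If I have overshot, I will log total volume divided by milt volume as the dilution factor.
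6. The tubes will sit over ice and then go to 4°C.
7. At each time point I will activate 1 µL in about 20 µL of seawater and score at 30 seconds, three times over.

The support for this comes from motility in one other species, so I cannot assume it transfers. I will collect from each male both ways, alternating which comes first because early drops may be better. For those split collections I will halve the preload and match the final dilutions. Then I will compare fresh and stored samples within males, recording how many still move and how motile those are, before rewriting the sheet.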